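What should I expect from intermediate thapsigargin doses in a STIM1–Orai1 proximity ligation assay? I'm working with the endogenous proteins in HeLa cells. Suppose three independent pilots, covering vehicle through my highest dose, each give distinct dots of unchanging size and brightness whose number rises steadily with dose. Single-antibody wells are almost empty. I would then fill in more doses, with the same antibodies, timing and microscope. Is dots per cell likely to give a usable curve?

Stay with dots per cell, and expect the added doses to fall roughly between their pilot neighbours, allowing for ordinary scatter.

The time to worry about counting is when store depletion makes STIM1–Orai1 dots bigger with no detectable gain in number. Whether that happens differs from lab to lab, so it needs checking locally. The pilots you describe are that check: the dots keep their size and brightness, and their number reproducibly follows the stimulus across your whole intended range.

Include vehicle, the top dose and single-antibody wells in every run, and confirm that they behave as in the pilots. Hold amplification time constant, image below saturation and apply the same detection threshold throughout a run. Average the counts over cells for each dose, then plot those averages against dose, using independent runs as your replicates. Absolute counts may shift between staining days, so put the full dose series in each run.

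Your controls support counting over this range, so make it the primary readout and run the series.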